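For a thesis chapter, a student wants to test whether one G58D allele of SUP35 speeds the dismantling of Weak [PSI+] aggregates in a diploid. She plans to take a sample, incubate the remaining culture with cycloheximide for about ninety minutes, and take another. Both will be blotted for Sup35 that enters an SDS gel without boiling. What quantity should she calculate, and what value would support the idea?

Start from what each band contains. Its intensity is the soluble amount multiplied by a detection factor. With matched loading and detection, that factor cancels in

R = final soluble intensity / initial soluble intensity.

Next, write the mutant's ratio as the change that would occur anyway, multiplied by the mutant's effect, E:

R(G58D) = R(wild type) × E.

Asking whether R(G58D) exceeds 1 tests E only if R(wild type) equals 1. In Weak cells it is lower, since soluble Sup35 declines after translation stops. G58D at 1:1 removes this decline in 74-D694 diploids using tetO2, so E can exceed 1 with no increase in the band.

She therefore needs a matched wild-type Weak chase, which also establishes the baseline in her own background, and should calculate

E = R(G58D) / R(wild type).

Boiled aliquots should confirm that total Sup35 is preserved. A further mutant chase containing guanidine hydrochloride, with 3 mM as a starting dose, tests the involvement of Hsp104. She should accept E above 1, together with a lower R(G58D) in guanidine, as indirect evidence of enhanced disassembly.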